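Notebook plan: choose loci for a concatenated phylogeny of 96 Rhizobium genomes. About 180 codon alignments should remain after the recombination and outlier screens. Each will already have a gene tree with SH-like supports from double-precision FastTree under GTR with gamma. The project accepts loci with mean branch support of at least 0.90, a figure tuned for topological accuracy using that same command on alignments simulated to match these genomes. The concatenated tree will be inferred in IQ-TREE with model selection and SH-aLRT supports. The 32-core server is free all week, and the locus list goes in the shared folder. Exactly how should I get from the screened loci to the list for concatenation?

The main thing for us to settle is whether the supports we already have are good enough to select on. FastTree's SH-like values are local comparisons against neighbouring rearrangements, and its search is less thorough than IQ-TREE's, so we shouldn't read 0.90 as a probability of being right. But we aren't doing that. The cutoff was tuned against topological accuracy, with the same command, on simulations matched to these genomes, so any general optimism in the scores is already absorbed into it.

With the server idle, we could easily rebuild 180 gene trees in IQ-TREE. That would change the models, searches and support calculation, though, leaving us with a cutoff calibrated for different numbers. Nor does the final analysis need matching gene trees, since IQ-TREE will take only the alignments and estimate everything afresh.

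Closely related strains could give us very short branches, but the double-precision build deals with the numerical concern there. Identical sequences produce unlabelled nodes in FastTree, as they would have in the calibration, and those simply supply no value to average. A transferred gene could strongly support the wrong species history, which matters in Rhizobium, but that is what our recombination and outlier screens address, and recalculating supports wouldn't expose it. We will also favour longer, more variable loci, which is largely the purpose of the filter.

Let's use the existing FastTree trees. For each screened locus, average the reported internal branch supports on their 0 to 1 scale, and keep it if the mean is at least 0.90. Write the passing locus names and their means to the shared folder, then concatenate those alignments for IQ-TREE as planned. We can be confident in this without rerunning any gene trees.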